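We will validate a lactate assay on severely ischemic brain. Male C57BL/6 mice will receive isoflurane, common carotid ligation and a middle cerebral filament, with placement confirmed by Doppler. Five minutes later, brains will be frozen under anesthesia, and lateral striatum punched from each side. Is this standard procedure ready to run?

Review. The ligation could interrupt more than its intended target, much as a broad mutation meant to stop the protein TDP43 forming droplets also removes residues used in splicing. In this strain, it can cut posterior cerebral flow and roughly double later infarcts. Results vary by lab, so anyone measuring lesions should check posterior sections and consider an open carotid, pterygopalatine tie and short coating.

To mislead, however, the extra injury must enter the measurement. These animals are sampled before infarcts develop, and only in middle cerebral territory. Closing the carotid deepens ischemia there, exactly as the assay requires. Proceed with ligation, confirm the flow drop and freeze at five minutes.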